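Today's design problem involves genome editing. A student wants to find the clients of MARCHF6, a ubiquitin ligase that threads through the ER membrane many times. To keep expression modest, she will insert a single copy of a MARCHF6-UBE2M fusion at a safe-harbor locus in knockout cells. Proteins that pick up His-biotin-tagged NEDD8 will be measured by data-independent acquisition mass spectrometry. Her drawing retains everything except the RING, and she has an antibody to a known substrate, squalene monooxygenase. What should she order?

She should order three plasmids, and postpone the editing until she has seen one of them transfer NEDD8. Her drawing looks physiological, but a fusion that keeps a multipass ligase's architecture can be made by the cell and still be nearly inactive. No acquisition scheme can detect a mark that was never attached.

You may object that a membrane substrate needs a membrane-bound bait. It need not. For the ligase AMFR, the baits to use are short cytosolic pieces containing CUE, a domain annotated as binding ubiquitin, and they can reach a membrane-anchored substrate. So keep the pieces that seem only to bind the ubiquitination machinery.

First, she picks the smallest cytosolic domain that could plausibly bind clients or their ubiquitin chains. She makes that, a longer piece running through the next binding region, and her original design. Each lacks the RING and carries UBE2M.

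Second, she expresses each with tagged NEDD8 in the knockout cells. Unfused MARCHF6 sets her baseline.

Third, and this decides the project, she asks three questions by blotting. Is the fusion there? Do total NEDD8 conjugates rise? Is squalene monooxygenase modified? A construct needs a yes to all three.

Fourth, she integrates two active constructs if she has them, rechecks transfer, and purifies over nickel and then streptavidin. Free UBE2M and a binding-defective fragment help define the background. She looks for known partners, without assuming that more hits mean better hits.

Finally, she returns to intact MARCHF6 and tests candidates by endogenous co-immunoprecipitation, purified-protein binding, and denaturing ubiquitination assays at altered ligase levels.

Can I promise that a fragment will win? No. The precedent is one ligase, we don't know whether length or anchoring is responsible, and a soluble piece may miss clients recognized within the membrane. That is why she tests all three.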